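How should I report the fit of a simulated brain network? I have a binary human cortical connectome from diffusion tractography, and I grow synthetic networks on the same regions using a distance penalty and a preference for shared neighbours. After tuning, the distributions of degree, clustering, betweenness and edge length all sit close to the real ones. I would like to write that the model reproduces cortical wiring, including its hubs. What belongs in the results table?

**Best answer:** Include how many real long connections the model finds, because your fit cannot tell you that.

The largest gap between those cumulative distributions, max(KS), mainly reflects short-range structure. Swapping short edges for others of equal length hurts it through clustering, probably by breaking triangles. Swapping long edges hurts it less, although that does more to relocate hubs.

Divide the edges at about 30 and 90 mm. For each band, tabulate recovery (shared edges divided by empirical edges) and the fraction of generated edges that are false. Add the rank correlation between real and simulated degree across regions. A well-scoring model can find over half the short edges while missing nine in ten long ones.

For context, fit a distance-only rule and one based on smoothed random maps. Also compare pairs of real people at your parcellation and density. Your model should reach their range on both max(KS) and degree correlation. If long-edge recovery and degree correlation are poor, claim only that the distributions match.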